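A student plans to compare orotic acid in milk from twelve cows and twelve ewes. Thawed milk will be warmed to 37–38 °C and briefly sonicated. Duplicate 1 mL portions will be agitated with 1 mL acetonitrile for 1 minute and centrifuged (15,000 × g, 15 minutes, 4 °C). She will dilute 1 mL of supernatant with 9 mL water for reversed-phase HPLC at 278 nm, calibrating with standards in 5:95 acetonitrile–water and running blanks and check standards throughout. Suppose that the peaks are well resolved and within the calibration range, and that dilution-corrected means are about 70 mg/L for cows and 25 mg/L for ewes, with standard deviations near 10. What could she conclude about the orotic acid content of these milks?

Let's follow the sample. We dilute it twofold with acetonitrile and then tenfold with water, so we inject about 3.5 mg/L for cows and 1.25 mg/L for ewes in roughly 5% acetonitrile. That matches the solvent of the standards, and orotic acid absorbs strongly near 278 nm.

The standards never go through the precipitation, so we should ask whether orotic acid could be lost with the pellet, especially as ewe milk has more protein and fat. To create this gap from equal concentrations, recovery from ewe milk would have to be only about 36% of that from cow milk. But at milk pH we have orotate, a small, polar anion found mainly in the aqueous phase. At tens of milligrams per litre it should stay dissolved in a mixture that is still about half water, and it has little reason to bind denatured protein strongly. Liquid trapped in the pellet has about the same concentration as the liquid above it, so losing that volume doesn't change our aliquot. A spiked sample would put a number on recovery, but a loss of that size is implausible.

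We also assume 2 mL of liquid extract, whereas fat and protein occupy some volume and the solvents contract slightly on mixing. That inflates the results by roughly 5 to 10%, a little more for ewes, which is trivial against a nearly threefold difference.

With twelve animals per group, the standard error of the difference is about 4 mg/L. She can therefore conclude that these cow milks contain about 70 mg/L of orotic acid and these ewe milks about 25 mg/L. The cow milks have roughly 2.8 times as much, a difference of 45 mg/L with a 95% confidence interval of about 37 to 53.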